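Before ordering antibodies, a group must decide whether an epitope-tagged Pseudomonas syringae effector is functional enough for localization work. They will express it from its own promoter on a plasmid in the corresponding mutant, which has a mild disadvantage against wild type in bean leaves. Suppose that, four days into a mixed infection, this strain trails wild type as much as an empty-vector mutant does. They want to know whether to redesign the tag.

1. Does this result count against the tag?

No. In these competitions, plasmid rescue lags behind the defect, and even an untagged, working effector gives no detectable rescue at day 4.

2. What should they measure instead?

They should sample both competitions around day 14, when working constructs recover much or all of the deficit, and divide output mutant-to-wild-type ratios by input ratios.

3. What justifies ordering the antibodies?

Since defects can fade unaided, reaching 1 is insufficient. They should keep the tag and order when its late index significantly exceeds the empty-vector mutant's.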